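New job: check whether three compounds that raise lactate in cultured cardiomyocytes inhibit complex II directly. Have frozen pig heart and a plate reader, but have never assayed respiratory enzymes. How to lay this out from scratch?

I'd use a DCPIP assay on crude heart mitochondria. Homogenize 5 g of trimmed ventricle in 45 mL of cold 250 mM sucrose, 10 mM Tris and 1 mM EGTA, pH 7.4. Spin at 800 g for ten minutes, then spin the supernatant at 10,000 g for fifteen. Resuspend the pellet, measure protein and freeze aliquots at −80 °C.

Each 200 µL well needs 25 mM potassium phosphate at pH 7.4, 10 mM succinate, 80 µM DCPIP and 1 µM antimycin A. Incubate with mitochondria for ten minutes at 30 °C to activate the enzyme, then ten more with compound. Start with 50 µM decylubiquinone and follow the fall at 600 nm for ten minutes. Avoid PMS, which can hide quinone-site inhibitors.

First titrate 0.5 to 10 µg protein per well to find a linear rate. Then test eight concentrations per compound in triplicate, bracketing those that raise lactate, with DMSO constant at 1% or less. Include vehicle, 20 mM malonate as the inhibited baseline, and compound without mitochondria to catch direct dye reduction. Retest negatives at 1 mM succinate, since high substrate masks competitive inhibitors.

Added quinone likewise makes quinone-site inhibitors look weaker. For borderline results or IC50s, replace DCPIP, decylubiquinone and antimycin with 50 µM oxidized cytochrome c and 0.3 mM KCN, and follow the rise at 550 nm. This route includes complex III, so check that inhibition is much weaker with 20 mM glycerol-3-phosphate replacing succinate, though that rate can be low in heart.

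A quinone-based kit is convenient for a one-off. If all three are negative, measure respiration in permeabilized cells with pyruvate plus malate versus succinate, because complex I inhibition commonly raises lactate.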